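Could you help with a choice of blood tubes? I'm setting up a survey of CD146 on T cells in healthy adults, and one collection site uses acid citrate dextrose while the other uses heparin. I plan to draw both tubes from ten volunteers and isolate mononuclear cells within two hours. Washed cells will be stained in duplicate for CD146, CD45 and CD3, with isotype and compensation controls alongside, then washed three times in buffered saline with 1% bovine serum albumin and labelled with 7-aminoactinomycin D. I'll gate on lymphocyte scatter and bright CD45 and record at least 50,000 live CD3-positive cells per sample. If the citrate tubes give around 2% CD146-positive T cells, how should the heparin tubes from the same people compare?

I'm picturing a T cell leaving the vein with CD146 already on its surface. In acid citrate dextrose, it meets mildly acidic plasma, extra glucose and very little free calcium. In heparin, its calcium and pH stay nearer normal, and some heparin binds its surface. Either way, it cools towards room temperature and waits for under two hours before being separated and washed into the same buffer as its counterpart.

Could it change its CD146 during that wait? Gaining expression takes activation and new protein synthesis over many hours to days, and neither tube supplies that stimulus. Shedding by metalloproteases can be faster and might be better supported in heparin, but taking 2% down to 1.5% would require a quarter of the positive cells to fall below the gate. That seems unlikely for resting cells over this interval. By the time the antibody arrives, the anticoagulant has been washed away, so binding conditions are alike.

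I also wonder what the cell sticks to along the way. Heparin permits more platelet clumping and attachment to leukocytes, but that mostly involves monocytes, and platelets are not a meaningful source of CD146. Endothelial cells do carry it, but healthy blood holds roughly tens per millilitre at most, against roughly 20,000 CD146-positive T cells. The scatter, CD45, CD3 and viability gates further limit impostors. Dilution by the citrate solution changes cells per millilitre without changing this percentage.

I would expect the heparin tubes to give about 2% as well, tracking each person's citrate value with no meaningful systematic shift. With about 1,000 positive events, counting error alone is roughly 0.06 percentage points, and staining and gating might produce paired differences of a few tenths. If the ten pairs agree that closely, both sites can keep their tubes, using the same two-hour processing limit.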